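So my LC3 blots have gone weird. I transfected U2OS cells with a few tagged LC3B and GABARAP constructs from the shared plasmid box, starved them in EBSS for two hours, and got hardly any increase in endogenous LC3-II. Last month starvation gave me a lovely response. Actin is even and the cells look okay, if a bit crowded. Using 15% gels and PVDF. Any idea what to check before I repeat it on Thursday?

My first bet is the crowding, together with transfection stress. Both can raise basal LC3-II and flatten the starvation response. Seed for 60 to 70% confluence on Thursday, allow 24 to 48 hours after transfection, and give fresh medium a couple of hours before starting. Wash two or three times with warm EBSS to remove residual amino acids.

You may also have normal autophagy with fast turnover, since starvation both makes and degrades LC3-II. Run fed and starved cells with and without 100 nM bafilomycin A1 for the two hours. More LC3-II in starved than fed cells under bafilomycin means induction is working.

Check the plasmids too. Overexpressed LC3B and GABARAP can compete with endogenous LC3 for the conjugation machinery, so try a quarter of the DNA. Shared boxes often hold nonlipidatable controls such as LC3B G120A or GABARAP G116A, so sequence yours before trusting the tagged bands.

Include untransfected and empty-vector wells at matched density. If only the construct wells fail, suspect overexpression or those preps. If empty vector also fails, it's the transfection. If untransfected cells fail, try fresh EBSS, with 250 nM Torin 1 as a positive control.

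Your gels and PVDF are fine, ideally at 0.2 µm. Run lysates fresh, and replace the antibody if even bafilomycin gives little signal.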